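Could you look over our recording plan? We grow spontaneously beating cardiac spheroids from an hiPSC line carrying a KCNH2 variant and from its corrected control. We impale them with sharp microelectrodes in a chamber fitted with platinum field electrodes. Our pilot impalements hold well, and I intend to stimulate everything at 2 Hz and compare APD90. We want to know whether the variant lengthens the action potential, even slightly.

Record 1–2 minutes of each spheroid's own beating before switching on the stimulator, and inject no holding current. Prespecify spontaneous and paced APD90 as endpoints, correcting for two tests.

If the variant speeds hERG deactivation, less outward current remains late in diastole and natural beats start more depolarised. Stimulation can hide the resulting APD difference, probably by firing the beat before that drift develops.

Then pace at 1 Hz, or the slowest rate controlling both lines, and go slower where possible. At 2 Hz, long-APD spheroids tend to lose capture first, so report the fraction following each rate.

Average at least ten consecutive stable beats per condition. Include APD20, maximum upstroke velocity and the voltage just before the upstroke or stimulus, since the most negative voltage may show nothing. A depolarised take-off that vanishes with pacing, a slower upstroke and longer APD20 suggest a diastolic cause.

If only spontaneous APD differs and the longer-APD line beats more slowly, compare overlapping cycle lengths. The mechanism is inferred from limited evidence, so check hERG deactivation by voltage clamp.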